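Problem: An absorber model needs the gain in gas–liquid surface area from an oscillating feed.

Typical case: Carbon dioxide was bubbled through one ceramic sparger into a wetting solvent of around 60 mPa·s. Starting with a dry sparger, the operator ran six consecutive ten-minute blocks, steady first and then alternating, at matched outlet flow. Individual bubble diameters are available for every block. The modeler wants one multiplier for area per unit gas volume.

Action: Use only the first steady block as the reference, after checking that no oscillation reached the sparger during setup. Calculate the Sauter diameter, d32 = Σd³/Σd², from its stabilized portion and from the stabilized oscillatory data. Spherical bubbles have area 6/d32 per gas volume, so the multiplier is d32(first steady)/d32(oscillatory).

Reason: Oscillation probably leaves viscous solvent in the pores. Steady bubbles afterward can be around a third smaller, for thirty minutes or perhaps until drying. Averaging all three steady blocks inflates the reference area, so the model understates the gain.

Check: Plot blocks three and five separately against block one. Smaller diameters suggest carryover, even if those two blocks agree with each other. Do not use them to correct drift.

If the first block is short or compromised: Drain, clean and dry the cell and sparger. Record a steady block long enough to estimate drift, then an oscillatory block of similar duration. Do not substitute a correction based on viscosity, because the evidence is too limited to predict the effect's size.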